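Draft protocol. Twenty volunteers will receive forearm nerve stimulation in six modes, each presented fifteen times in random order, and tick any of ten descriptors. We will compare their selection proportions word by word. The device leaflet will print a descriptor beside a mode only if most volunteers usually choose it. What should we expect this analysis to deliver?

Comments. Adaptation is the obvious concern, but random ordering keeps it from consistently affecting one mode.

The analysis matches labels across people who choose them freely. That understates agreement when the question is where an experience changes, since people can mark the same transition with different labels. One volunteer might go from "tapping" to "buzzing" just where another goes from "pulsing" to "tingling".

This may well happen here, but the leaflet needs words that users share. If volunteers split between "buzzing" and "tingling" so that neither has a majority, neither should be printed, however alike their sensations. Expect a valid list of common descriptors, possibly with some modes left blank. Proceed as drafted.

1. Calculate each volunteer's word proportions for each mode.
2. Count the volunteers choosing each word on most trials.
3. Print the words that reach a majority.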